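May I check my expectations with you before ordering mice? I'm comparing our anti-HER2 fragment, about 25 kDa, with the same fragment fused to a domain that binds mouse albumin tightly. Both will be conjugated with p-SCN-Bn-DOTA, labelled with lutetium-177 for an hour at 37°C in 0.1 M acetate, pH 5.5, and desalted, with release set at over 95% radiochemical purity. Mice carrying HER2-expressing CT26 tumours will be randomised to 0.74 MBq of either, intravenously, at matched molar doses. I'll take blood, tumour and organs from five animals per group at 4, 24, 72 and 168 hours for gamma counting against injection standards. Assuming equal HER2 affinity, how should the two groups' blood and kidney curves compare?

At 25 kDa, the plain fragment is readily filtered, then reabsorbed by the proximal tubules, where the label stays trapped. Bound to albumin, the fusion largely escapes filtration and gains FcRn recycling. Could lutetium come off over a week? Lutetium-DOTA is very inert, both groups share the chemistry, and catabolites clear quickly from blood, so that shouldn't disturb a difference this large.

So, roughly, expect the plain fragment below 1% of injected dose per gram in blood by 4 hours, with high early kidney counts declining over days. The fusion should circulate with a half-life of around one to two days and give a several-fold lower, flatter kidney curve.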